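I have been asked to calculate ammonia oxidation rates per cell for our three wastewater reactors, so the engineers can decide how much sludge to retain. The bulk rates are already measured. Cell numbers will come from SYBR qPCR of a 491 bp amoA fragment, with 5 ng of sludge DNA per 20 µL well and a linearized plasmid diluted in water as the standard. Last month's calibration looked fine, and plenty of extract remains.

My rates depend on those counts. With long amplicons, nearly DNA-free standards can amplify worse than sludge DNA, inflating counts severalfold and shrinking per-cell rates, however good the calibration looks. I will rerun with pUC19, checked for primer sites, at 0.05 ng/µL final in the master mix for every well. Then I will fit log10 baseline-corrected fluorescence against cycle over four to six exponential cycles per well. Efficiency is 100 × (10^slope − 1), and standards must agree with samples. Evidence for this is limited, so I will include a carrier-free comparison.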